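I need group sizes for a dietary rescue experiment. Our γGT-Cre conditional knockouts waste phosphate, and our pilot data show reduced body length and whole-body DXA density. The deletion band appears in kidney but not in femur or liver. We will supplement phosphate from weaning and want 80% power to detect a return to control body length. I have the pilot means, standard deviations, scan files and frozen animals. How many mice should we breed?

Body length depends largely on the vertebral column, where γGT-Cre can recombine without leaving any band in femur. Phosphate given at weaning cannot undo congenital vertebral fusion, so powering for complete recovery could leave you with too few mice.

Before breeding, test spine DNA from several pilot mutants, with kidney, femur and ear for comparison. X-ray all pilot animals for wedged or fused vertebrae, and count these and curly tails by genotype. Support for this problem comes from just one gene, so let your colony tell you whether it applies.

If you find spinal excision or malformations, make length or density of the excision-negative femur your primary endpoint, backed by serum phosphate and hormones. Keep whole-body values secondary.

For a two-sided 5% test at 80% power, use about n = 16 × (SD/Δ)² per group. SD is that endpoint's standard deviation, and Δ is the improvement expected in supplemented over unsupplemented mutants. Choosing Δ matters most: if only half the deficit is reversible, you need four times as many animals.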